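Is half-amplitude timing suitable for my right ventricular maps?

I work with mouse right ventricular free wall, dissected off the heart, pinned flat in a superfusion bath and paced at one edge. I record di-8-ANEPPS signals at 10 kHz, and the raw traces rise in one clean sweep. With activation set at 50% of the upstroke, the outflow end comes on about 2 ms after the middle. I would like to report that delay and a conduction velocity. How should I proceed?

Keep the 50% criterion and calculate the delay and velocity as usual. It is accurate for well-resolved, uniform upstrokes.

Right ventricular timing does become a problem in intact mouse hearts paced from the left ventricle. There, light that probably comes from the septum can add a slow second phase to the upstroke and make the midpoint roughly 2 ms late, which calls for retiming by the derivative. Your wall has been dissected off, so there is no septum behind it. Your single-sweep rises agree with that, and your dye and sampling are fast enough to have revealed a second phase.

You can therefore follow the ordinary procedure.

1. Mask the pins, damaged borders and sites with poor signal. Leave out the tissue immediately around the pacing electrode, which the stimulus excites directly.
2. For each site and beat, measure the resting baseline and the peak, with the signal oriented so that depolarization is upward. Keep filtering light.
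3. Set the threshold to baseline + 0.5 × (peak − baseline). Interpolate between the samples on either side to find the crossing time relative to the stimulus.
4. Average those times over steadily captured beats and draw the activation map.
5. Subtract the mean time in the middle region from the mean time at the outflow end to obtain the delay.
6. Where the wavefront is reasonably straight, fit activation time against distance along its direction of travel. Velocity is the reciprocal of the slope, and millimeters per millisecond equal meters per second.

Report the delay as travel time across the preparation, together with the distance, bath temperature, pacing cycle length and timing criterion. Give the propagation direction too, since velocity depends on fiber orientation.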